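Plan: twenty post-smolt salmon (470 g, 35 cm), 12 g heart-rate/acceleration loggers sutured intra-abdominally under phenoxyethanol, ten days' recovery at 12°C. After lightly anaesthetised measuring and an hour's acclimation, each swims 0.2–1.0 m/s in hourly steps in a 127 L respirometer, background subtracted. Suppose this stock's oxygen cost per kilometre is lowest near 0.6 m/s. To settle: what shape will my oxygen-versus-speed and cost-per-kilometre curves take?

A respirometer measures maintenance metabolism plus the cost of overcoming drag, which climbs steeply with speed. Cost per kilometre is that total divided by speed, so slow fish pay maintenance for a long time over each kilometre, while fast fish pay heavily for drag.

Could the logger distort this? It is about 2.6% of body mass and, being internal, adds almost no drag. Ten days won't fully heal the incision at 12°C, but should clear most of the acute surgical stress. A small remaining cost might lift the curves slightly or trim top speed, without changing their form.

I therefore expect oxygen uptake to rise along an upward-bending, roughly exponential curve. The first steps may be somewhat elevated and flattened as the fish settle from measuring. Cost per kilometre should form a lopsided U, highest at 0.2 m/s, falling steeply to a broad minimum at or a little above 0.6 m/s (about 1.7 body lengths per second), then rising gently towards 1.0 m/s.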